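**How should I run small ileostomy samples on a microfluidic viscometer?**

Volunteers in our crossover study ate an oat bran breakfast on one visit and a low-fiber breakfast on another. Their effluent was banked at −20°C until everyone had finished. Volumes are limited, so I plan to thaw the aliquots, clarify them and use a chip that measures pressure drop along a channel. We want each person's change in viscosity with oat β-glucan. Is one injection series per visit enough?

**Best answer**

The detail that matters most is that your β-glucan samples were banked at −20°C. After thawing, the oat effect can be almost entirely invisible, probably through polymer aggregation. Neither a sensitive chip nor a paired design will restore it, so run two series per visit.

Mix the thawed effluent, clarify it at 12,000 × g for 10 minutes and make two aliquots. Keep one unheated. Give the other 10 minutes at 80°C, tightly capped, then mix and cool it. Inject both at the same temperature and shear rate, choosing chips that can cover a rise of over a hundredfold.

Heat the low-fiber samples too, as their readings may roughly double. Report both series, and subtract each person's heated control value from their heated oat value. Use log values for the paired test.

This measures recoverable thickening, which may differ from that in the intestine. Support is thin and comes from pig digesta, so check a few new collections fresh and after storage, dividing stored by fresh readings to estimate recovery.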